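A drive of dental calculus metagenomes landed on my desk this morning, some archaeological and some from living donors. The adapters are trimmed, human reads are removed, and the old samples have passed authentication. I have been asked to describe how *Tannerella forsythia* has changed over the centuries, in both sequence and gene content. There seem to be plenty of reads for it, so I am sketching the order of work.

I'm tempted to align everything to the reference, but that assumes I have one species. *Candidatus* Tannerella abscondita is frequent in old calculus and aligns there too. It has neither prtH nor forsylisin, whereas true *T. forsythia* already had them in the past. If my older samples favor the sister species, I'll invent a rise in virulence.

Identity comes first, then. I'll assemble and bin sample by sample, retaining genomes at least half complete with less than 10% contamination. These get clustered at 95% average nucleotide identity alongside cultured and reconstructed *Tannerella* genomes of all ages. Trees from species-derived and universal markers should recover the same groups, and those groups shouldn't simply track genome quality.

References come second. I'll map competitively, mark mixtures, and leave unassembled samples tentative.

History comes last, with separate SNP alignments and gene frequencies for each species, using uniform annotations. I'll test absences against reads, remembering that forsylisin assembles unreliably and AT-rich genes can drop out altogether. Any trend I report has to survive separating the species.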